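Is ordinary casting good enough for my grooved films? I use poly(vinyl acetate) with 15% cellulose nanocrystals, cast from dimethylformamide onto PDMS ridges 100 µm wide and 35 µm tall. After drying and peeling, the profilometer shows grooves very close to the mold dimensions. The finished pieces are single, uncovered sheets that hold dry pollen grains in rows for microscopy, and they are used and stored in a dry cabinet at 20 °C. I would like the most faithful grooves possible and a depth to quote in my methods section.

Keep casting, drying and peeling, and quote the depth you measure on the peeled film. That route copies the mold best, and the film you measure is in the same condition as the film you use.

This composite does cause trouble when it is made into enclosed channels. Soaking softens it, and warm bonding to a cover then leaves a simply cast channel with only about a quarter to half of its depth. People making those devices need to press the dried film on its mold at 90 °C for an hour before demolding. For implants, they also keep the width near 50 µm so that the soft, wet roof does not stick to the floor.

Your sheets stay dry, cool and uncovered. They never go through soaking or bonding, and they have no roof to collapse, so 100 µm is a perfectly good width. Pressing would only add work and make the grooves somewhat shallower.

Here is the whole procedure.

1. Cast the dispersion on a clean, level mold, checking that no bubbles sit against the ridges.
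2. Dry it under vacuum at 60 °C for one week.
3. Let it cool to room temperature and peel it slowly, supporting the sheet because it can be brittle.
4. Scan across several grooves at the center and edges of each sheet. Make sure that the profilometer reaches the floor, which should appear as a flat stretch in the trace.
5. Take depth as the difference between that floor and the neighboring surface. Average within each sheet, then report the mean and standard deviation across separately cast sheets, alongside the mold's ridge height.
6. Return the sheets to the dry cabinet.

There is also no reason to switch to embossing a flat film, since an hour at 90 °C transfers very little of the ridge height. Your present method suits the job, and your profilometer reading needs no correction.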